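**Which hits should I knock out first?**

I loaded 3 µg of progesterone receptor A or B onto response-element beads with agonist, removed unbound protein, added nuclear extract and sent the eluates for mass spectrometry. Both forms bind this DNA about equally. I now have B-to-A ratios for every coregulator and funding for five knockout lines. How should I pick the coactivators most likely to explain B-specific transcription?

**Best answer:** Check your inputs before ranking. Extra receptor can lower coactivator recovery, even below DNA capacity with unbound protein removed, so overloading A could create "B-specific" hits. Similar DNA binders can have optima severalfold apart.

Take each isoform through the entire pulldown at twofold steps from 0.06 to 4 µg, including receptor-free beads. Blot a shared coactivator such as SRC-1. Repeat the proteomics at each isoform's lowest input giving near-maximal recovery above background, then choose knockouts. Evidence for this decline is limited, so let your curves show whether it applies.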